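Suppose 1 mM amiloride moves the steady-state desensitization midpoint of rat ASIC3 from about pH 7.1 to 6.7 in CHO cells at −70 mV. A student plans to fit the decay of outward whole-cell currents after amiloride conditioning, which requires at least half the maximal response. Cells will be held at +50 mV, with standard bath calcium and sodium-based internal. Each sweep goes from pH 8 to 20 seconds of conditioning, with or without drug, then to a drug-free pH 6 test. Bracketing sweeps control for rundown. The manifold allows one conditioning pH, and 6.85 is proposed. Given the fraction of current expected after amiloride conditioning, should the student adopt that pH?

A conditioning pH of 6.85 lies 0.15 units alkaline of the midpoint in amiloride and 0.25 units acidic of the control midpoint. With an illustrative Hill coefficient of four, about 80% of the response would remain with drug and 9% without. That looks comfortable, but both midpoints come from −70 mV, and conditioning will happen at +50 mV.

Should the shift survive that change? Amiloride is mostly cationic at this pH and blocks the pore from outside, within the membrane field, so depolarization weakens its binding there. If it opposes desensitization by occupying the pore, much of the protection could disappear at +50 mV, and outward sodium flow could weaken it further. If it acts through an extracellular site outside the field, the shift may persist. The stated midpoints cannot distinguish these mechanisms.

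How much loss is tolerable? Half the response remains only if the midpoint in drug stays at or below 6.85. Assuming the control midpoint holds, that requires 0.25 of the original 0.4 unit shift. Halving the shift would leave about 39% with the same slope, already too little for the fit.

The other features do not settle this. Bracketing sweeps correct for rundown but cannot restore desensitized channels. The drug-free test lets block reverse, but availability has been set during the preceding 20 seconds. Calcium affects ASIC3 gating, yet nothing suggests it differs between conditions, and the sodium-based internal supports outward current.

The student should therefore not adopt 6.85 on the strength of the −70 mV figures. First run the proposed sweep in a few cells held at +50 mV, comparing the peak after amiloride at 6.85 with the bracketing responses from pH 8. This needs no extra manifold line. If the fraction is reliably above half, keep 6.85. If it is not, replace that solution with one near pH 7.2, where more than half should remain even without protection, and accept the smaller contrast between drug and control.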